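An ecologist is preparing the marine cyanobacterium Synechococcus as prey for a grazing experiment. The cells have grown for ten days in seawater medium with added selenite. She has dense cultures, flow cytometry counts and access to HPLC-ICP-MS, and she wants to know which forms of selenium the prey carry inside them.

**Most people would first rinse with isotonic saline. What does that miss?**

Selenite stuck to the cell exterior can survive and be mistaken for cell contents.

**What works better?**

She should resuspend and centrifuge three times in cold isotonic saline, always including 25 mM sodium phosphate at pH 7.5. More selenite comes off, while organic forms mostly remain.

**This is unproven for cyanobacteria, so how can she check?**

She should compare extracts across one to three washes, with and without phosphate, seeking a selenite plateau and stable organic peaks per cell. Rinses reveal only what detached.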